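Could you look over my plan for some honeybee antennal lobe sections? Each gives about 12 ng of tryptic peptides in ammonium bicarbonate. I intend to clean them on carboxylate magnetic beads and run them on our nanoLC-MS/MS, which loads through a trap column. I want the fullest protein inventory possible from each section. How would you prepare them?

Add mixed-length polyethylene glycol (PEG) before the beads. Make a 2% aqueous stock from equal parts PEG 200, 400, 600, 3000, 4000 and 8000, and use 0.75 µL per 14.25 µL digest, giving 0.1%. Unprotected peptides get lost, probably on surfaces, and PEG can more than repay that loss.

Don't substitute SDS. Although 5% is manageable with 250 ng, near your input 1% can cost three quarters of identifications.

Keep the trap. Evidence is limited to plant digests, so first try 0, 0.01 and 0.1% PEG on spare material.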